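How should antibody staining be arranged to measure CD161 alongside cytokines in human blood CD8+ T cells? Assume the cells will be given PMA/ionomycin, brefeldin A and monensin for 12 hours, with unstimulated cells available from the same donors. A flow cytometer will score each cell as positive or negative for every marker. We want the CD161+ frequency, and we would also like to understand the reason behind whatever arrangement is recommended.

A cell scores positive when enough antibody binds it. Before fixation, antibody reaches only the surface, and this stimulation lowers the fraction that scores positive there. Define that loss as S = unstimulated minus stimulated CD161+ frequency, both stained before fixation.

After permeabilization, antibody reaches the interior too. More cells then score positive, although the evidence is slight and comes from fresh cells in treated HIV infection. Since the unstimulated count might also rise, define P as the same difference with both samples stained after permeabilization. A useful change of order must restore signal and make P smaller than S.

Finding S and P takes four portions from one donor. Check viability, gate with fluorescence-minus-one controls, and test specificity on a normally CD161-negative population.

The surface loss is known, but its cause is not. Stimulation may move CD161 inside the cell. The extra staining could also be stored protein, newly trapped protein or nonspecific binding, so it need not mark the cells that lost signal.

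The choice therefore rests on your measurements. If S is about zero, stain the surface. Otherwise, if signal returns, P is smaller and negatives stay clean, stain after permeabilization and report combined surface and intracellular CD161. If not, measure CD161 before stimulating.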